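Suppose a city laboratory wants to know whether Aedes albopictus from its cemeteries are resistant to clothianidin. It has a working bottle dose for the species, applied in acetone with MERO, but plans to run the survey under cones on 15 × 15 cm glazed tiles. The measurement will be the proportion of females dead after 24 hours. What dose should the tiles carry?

The dose follows from what produces a death count.

1. The pipette sets the deposit. Spreading 1.125 ml over 0.0225 m² applies 50 ml/m², so the deposit D in mg/m² is 50 times the concentration in mg/ml.

2. Mortality depends on deposit relative to potency. A common model is logit(p) = b × ln(D/LC50), where b is the slope. Matching D between formats preserves mortality only if their curves agree.

3. In Anopheles stephensi they disagree. Clothianidin with 800 ppm MERO is over a hundredfold weaker on glazed tiles than in bottles, so susceptible females can appear resistant. Assume that Aedes needs its own calibration too. An area-matched dose that kills fewer than 98% of susceptible females on tiles is too low for diagnosis.

4. The tile curve also depends strongly on MERO, with 2000 ppm shrinking the Anopheles gap to about tenfold. Fix MERO at 2000 ppm before varying anything else.

5. Resistance is a departure from the susceptible response, so measure that response in a susceptible Aedes albopictus colony. Coat tiles across several orders of magnitude up to 500 mg/m² and dry them for 60 minutes. At each dose, expose three groups of 10 non-blood-fed females, aged 2–3 days, for 30 minutes. Supply 10% dextrose after 4 hours and score at 24 hours.

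6. Some deaths have other causes, and this MERO level exceeds the WHO sublethal range. Run uncoated, acetone-only and MERO-only tiles. With treated mortality T and control mortality C in percent, use p = (T − C)/(100 − C) when C is 5–20. Reject runs where C exceeds 20.

7. Fit the curve. Setting p to 0.999 gives LC99.9 = LC50 × 999^(1/b).

The first provisional dose to try is twice this value, so coat the cemetery survey's tiles at 2 × LC99.9 with 2000 ppm MERO.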